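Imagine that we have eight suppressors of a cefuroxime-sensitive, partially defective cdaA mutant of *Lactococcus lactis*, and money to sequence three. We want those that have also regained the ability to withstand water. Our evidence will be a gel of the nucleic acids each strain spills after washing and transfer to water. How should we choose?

Most people would first grow everything with some salt, to keep the delicate parent healthy, and pick the faintest lanes. But NaCl during growth makes that parent lyse less in water, even after you wash it. An isolate that is just as fragile could then look repaired, and you would pay to sequence it.

So grow the suppressors, their mutant parent and the wild type in unsalted glucose-yeast extract broth. Salt goes only in a rescue control. Shock them all alike, and sequence the three whose bands fall closest to wild-type levels.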